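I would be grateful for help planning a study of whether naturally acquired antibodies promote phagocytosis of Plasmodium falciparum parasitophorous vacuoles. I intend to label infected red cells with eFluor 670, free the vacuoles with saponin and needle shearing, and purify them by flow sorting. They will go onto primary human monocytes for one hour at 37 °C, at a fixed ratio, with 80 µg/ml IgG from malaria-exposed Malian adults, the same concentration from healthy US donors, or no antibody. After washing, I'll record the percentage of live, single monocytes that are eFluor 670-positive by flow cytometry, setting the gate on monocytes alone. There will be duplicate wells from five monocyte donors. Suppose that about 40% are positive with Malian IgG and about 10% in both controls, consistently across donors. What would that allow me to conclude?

The main question is whether an eFluor-positive monocyte has swallowed a vacuole or merely holds one on its surface, since ordinary flow cytometry scores both. The relevant rates help here. A vacuole is roughly 3–5 µm across, well within the capacity of a monocyte of roughly 12–15 µm, and Fc receptor-mediated engulfment at that size takes a few minutes at 37 °C. The incubation is about ten times longer, and washing removes loose particles. Some late arrivals will remain outside, but attachment alone could explain the 30-point increase only if engulfment stalled on nearly all of those cells. That is unlikely in live primary monocytes.

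Antibody supply is another possible limit. IgG at 80 µg/ml is about 0.5 µM, or 3 × 10¹⁴ molecules per ml. Even if only 0.1% recognises the particles, that provides roughly 300,000 molecules each at an assumed million vacuoles per ml, ample for opsonisation. Free IgG will occupy much of the high-affinity Fc receptor, but clustered antibody can still engage the lower-affinity receptors, and the US control has the same competition. At 40% positive, the readout also has room to rise.

Finally, saponin and shearing can breach the vacuolar membrane and expose antigens inside it. This is plausible, and it limits claims about where the antibodies bind, but all three arms receive the same particles, so the comparison holds.

The result would support the conclusion that naturally acquired IgG from these Malian adults promotes monocyte phagocytosis of isolated vacuoles, raising the proportion of positive cells about fourfold, while US IgG adds nothing to baseline. The 40% strictly includes both bound and ingested material, and imaging or a cytochalasin D comparison would establish the internalised share. The experiment would not identify the antigens or demonstrate parasite killing or protection in people.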